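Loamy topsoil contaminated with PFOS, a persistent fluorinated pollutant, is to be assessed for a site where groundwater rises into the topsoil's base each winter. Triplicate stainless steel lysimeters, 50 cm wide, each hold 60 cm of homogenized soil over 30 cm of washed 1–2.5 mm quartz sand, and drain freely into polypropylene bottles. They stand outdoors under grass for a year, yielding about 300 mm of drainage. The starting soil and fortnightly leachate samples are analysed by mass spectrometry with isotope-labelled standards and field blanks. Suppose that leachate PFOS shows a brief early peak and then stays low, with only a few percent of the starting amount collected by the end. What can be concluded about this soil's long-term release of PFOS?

Low recovery could simply reflect sorption to the loam. Each square metre holds roughly 800 kg of soil and passes 300 litres of water, so a plausible partition coefficient of 10 litres per kilogram would release about four percent a year. That fits, although it would mean decades of continued leaching. It also assumes that whatever leaves the soil reaches our bottles.

Steel and polypropylene can adsorb some PFOS, but their area is small, and the wide vessels limit wall flow. Labelled standards correct for analytical suppression, so those losses are unlikely to explain much.

Washed quartz binds little PFOS too, but freely draining coarse sand holds thin water films surrounded by air, and PFOS is a surfactant that collects at air-water interfaces. Grains this size offer around 20 square centimetres of surface per cubic centimetre. If the films have a similar area, and we take an interfacial partition coefficient of 0.01 to 0.05 cm, then 30 cm of sand delays PFOS by the equivalent of 60 to 300 mm of drainage. Those figures are rough, but they reach our whole year's flow. The early peak could then be a little PFOS passing along fast flow paths, while much of the later release stays in the sand.

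Loam over coarse sand also forms a capillary barrier, keeping the soil's base wet. That partly resembles winter conditions, but the leachate must still cross the aerated sand. At the site, rising groundwater removes air-water interfaces and carries PFOS directly away from the topsoil.

We can therefore conclude only that little PFOS left this combination of soil and sand in one year. I think there is a substantial risk that this understates field release, though its size is uncertain. Before making any long-term estimate, we should extract the soil and sand separately by depth, counting PFOS in the sand as released, and leach the same soil without sand under alternating saturation and drainage.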